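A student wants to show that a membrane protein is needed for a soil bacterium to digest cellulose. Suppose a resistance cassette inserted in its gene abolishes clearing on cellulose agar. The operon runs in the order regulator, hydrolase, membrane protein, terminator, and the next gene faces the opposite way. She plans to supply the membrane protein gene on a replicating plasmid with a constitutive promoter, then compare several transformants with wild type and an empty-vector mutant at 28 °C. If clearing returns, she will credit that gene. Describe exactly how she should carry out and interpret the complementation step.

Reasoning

What could make the cassette blame the wrong gene? I first think of polarity. But the membrane protein gene is last, a terminator follows, and the neighbour faces the other way. There is no downstream operon gene to silence. Could the insertion destabilise the hydrolase message, or could a second mutation be responsible? Possibly, but supplying only the membrane protein should not repair either defect. Her experiment tests that directly.

What about the constitutive promoter? Too much membrane protein can slow growth. That would mainly threaten a false negative, and she would see sickly colonies. Could the vector itself restore clearing? The empty-vector mutant covers that, and several transformants guard against a chance suppressor. I see no reason to change the design.

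How should she do it? She should clone the complete coding sequence with a suitable ribosome binding site, leaving out the regulator and hydrolase, and sequence the insert. The plasmid marker must differ from the cassette. She introduces the construct and empty vector into the mutant in parallel. Wild type gets empty vector too, so all strains can share selective plates. She streak-purifies three or four transformants and confirms by PCR that they carry both the plasmid and the original disruption. She then spots equal cell densities on cellulose agar in triplicate and incubates at 28 °C for the time used originally. She scores clearing the same way as before, recording halo and colony diameters.

How do I read the outcomes? Clearing in the complemented strains and wild type, with none in the empty-vector mutant, is strong evidence that the gene is needed under these conditions. Clear partial rescue counts, since expression is not native. Rescue does not show that the protein cuts cellulose itself. No rescue is inconclusive, because expression may have failed.

I am confident she can go ahead as planned and credit the gene if clearing returns.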